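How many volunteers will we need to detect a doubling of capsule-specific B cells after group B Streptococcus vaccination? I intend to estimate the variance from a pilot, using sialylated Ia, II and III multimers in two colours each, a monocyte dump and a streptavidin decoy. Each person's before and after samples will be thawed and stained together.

Reply: Drift between staining days would be most people's concern, but processing each pair together covers it. Before calculating anything, consider that your baseline assumes everything labelled is your target. Markers often extend to populations nobody checked. When rat fat cells are reprogrammed towards myelin-forming cells, the marker O4 also appears on unconverted cells and flatters the yield.

Your capsules similarly attract extra B cells, apparently through Siglecs, which recognise sialic acid. These survive the dump, decoy and two-colour gates. If their number stays steady, a true doubling will look smaller, and your pilot will describe the wrong population.

Choose the sample size from a revised pilot. Pre-block with 10 µg/mL anti-Siglec-9 before adding multimers, and accept only cells with their serotype's two fluorochromes and no other probe colour. The evidence is limited and supplies no correction factor, so include unblocked aliquots. Blocking should reduce multi-serotype cells while sparing single-serotype ones. Then calculate volunteer numbers from the variance of the blocked, paired log ratios.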